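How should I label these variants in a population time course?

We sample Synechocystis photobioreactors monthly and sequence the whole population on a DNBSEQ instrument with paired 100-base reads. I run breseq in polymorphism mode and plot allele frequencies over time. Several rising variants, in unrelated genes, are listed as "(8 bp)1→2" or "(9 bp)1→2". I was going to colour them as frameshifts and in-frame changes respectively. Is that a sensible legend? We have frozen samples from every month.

Reads of 100 bases cannot cross a kilobase-long insertion sequence, and reads from inside one also match its other genomic copies. Whether you sequence clones or populations, breseq may show only the target bases duplicated on insertion. Synechocystis has active elements, so both your colours could represent interrupted genes.

Compare those lengths with the target duplications of your strain's elements. Their recurrence in unrelated genes already justifies the label "probable element insertion", unless they lie in existing repeats.

Then open the alignments from the month when each variant is commonest. Look for clipped tails and mates leading from the two flanks into opposite element ends. A real tandem repeat instead gives reads containing both copies and both unique flanks. Ancestral reads will be present either way.

Length alone has an unknown error rate, so isolate carriers from your frozen samples and run flanking PCR beside the ancestor, with several kilobases of extension. Mixed DNA would favour the shorter allele. Expect an element to add around 0.5–2 kb, sequence both ends, and plot each duplication with its junctions as one trajectory.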